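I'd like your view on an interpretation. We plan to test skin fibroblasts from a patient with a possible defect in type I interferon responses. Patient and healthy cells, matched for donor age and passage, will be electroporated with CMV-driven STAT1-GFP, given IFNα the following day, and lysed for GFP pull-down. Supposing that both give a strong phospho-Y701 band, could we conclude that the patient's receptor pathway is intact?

The usual objection to comparing primary lines is that they differ in age or time in culture, and your matching covers that. My concern is that you are judging the top of a pathway by a downstream protein that you supply in bulk. At unnatural abundance, such a protein may be modified whether or not the steps above it work. The modification then shows only that some enzyme can reach it.

In mouse fibroblasts, overexpressed STAT1 can become phosphorylated on Y701 even when the receptor subunit IFNAR1 is missing. If your fusion does likewise, the pull-down will collect that background along with the tag, and you could dismiss a real defect. For human skin cells this is only a suspicion. STAT1-GFP can depend properly on interferon signaling in human U3A and Huh-7 replicon cells, and the discrepancy is unexplained.

Two strong bands would therefore not establish an intact pathway. Pilot the construct with untreated and treated samples of both lines and of an IFNAR1-knockout human fibroblast line, alongside GFP-only and untransfected controls. A band in the knockout would mean that the assay can read positive without the receptor, and type I interferon provoked by the DNA could not account for it. For the patient's result, rely on endogenous STAT1 in cells that receive no plasmid. Divide phospho-Y701 by total STAT1 in each lane, and compare the treated-to-untreated fold change between patient and healthy cells.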